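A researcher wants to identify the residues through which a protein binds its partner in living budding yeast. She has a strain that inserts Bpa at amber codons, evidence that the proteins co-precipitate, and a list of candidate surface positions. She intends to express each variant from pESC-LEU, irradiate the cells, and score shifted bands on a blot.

Why might her plan miss contacts?

The vector contains a leucine tRNA gene, starting 463 nucleotides before LEU2's start codon, that reportedly makes Bpa incorporation much poorer.

What should she do before building variants?

She should verify that the gene's HpaI and SfoI sites are unique, delete the intervening segment, and religate. She should then sequence the junction and confirm growth without leucine.

Does this apply to other LEU2 vectors?

It may, although the evidence is qualitative and covers only pESC-LEU. She should search their sequences and, if the gene is present, compare incorporation before and after deletion.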